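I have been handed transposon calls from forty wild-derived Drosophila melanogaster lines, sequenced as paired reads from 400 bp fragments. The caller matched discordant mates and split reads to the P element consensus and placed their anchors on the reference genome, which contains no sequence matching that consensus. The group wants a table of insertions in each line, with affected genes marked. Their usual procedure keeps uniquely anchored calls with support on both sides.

Do I need extra masks? With Alu I would, because sequence already in the reference imitates new copies. I would exclude 200 bp around the related 7SL RNA loci, and one fragment length around reference Alus for pair-only calls.

But nothing in this reference matches the P consensus. There is no look-alike locus, and no resident copy for an ordinary pair to reach. Padding unrelated repeats would just cost me real insertions. I will apply the usual anchoring and two-sided support criteria, intersect the calls with genes, and send the table.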